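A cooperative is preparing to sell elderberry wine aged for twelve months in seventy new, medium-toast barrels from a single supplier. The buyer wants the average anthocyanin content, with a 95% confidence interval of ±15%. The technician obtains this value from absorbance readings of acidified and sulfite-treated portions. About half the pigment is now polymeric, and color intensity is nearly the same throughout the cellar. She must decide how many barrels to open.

**1. Most people would open three or four barrels because the color is uniform. Why might that fail?**

The assay subtracts scaled sulfite-resistant color from total pigment color. With so much pigment polymerized, modest changes in either reading greatly alter the small remainder. Its between-barrel coefficient of variation (CV) can be 30–50% while color intensity varies by only about 3%.

**2. How many barrels would a CV of 40% require?**

Solve n = (t × CV/d)², with d = 15 and the 95% t value for n − 1 degrees of freedom. With t near 2.05, the answer is about thirty. Assaying a few barrels repeatedly cannot substitute, because it reduces only assay noise.

**3. What should she do before opening that many?**

She should split samples from several barrels between her current assay and either HPLC or the pH-differential assay, then calculate each CV. The alternatives can give 3–10%, and at 10% about five barrels suffice. The reason for the gap is unknown, and these figures rest on sparse grape wine evidence, so her own elderberry CV should set the count.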